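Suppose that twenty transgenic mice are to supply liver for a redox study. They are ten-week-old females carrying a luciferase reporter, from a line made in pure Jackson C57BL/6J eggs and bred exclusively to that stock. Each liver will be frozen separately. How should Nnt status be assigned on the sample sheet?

Assigning it from the strain name means letting ancestry stand in for a test. That can fail when a second strain has contributed to a line, because its alleles may outlast backcrossing. This is probably why K18-hACE2 mice, founded on C57BL/6J × SJL/J, can have intact Nnt even when sourced from Jackson, and they therefore need individual genotyping.

An allele can only persist, however, if it entered the pedigree. These founders and all their subsequent mates were pure C57BL/6J, which is homozygous for the deletion, and a luciferase reporter supplies no Nnt. Assign the status from the strain in the usual way, entering all twenty as homozygous deletion by pedigree.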